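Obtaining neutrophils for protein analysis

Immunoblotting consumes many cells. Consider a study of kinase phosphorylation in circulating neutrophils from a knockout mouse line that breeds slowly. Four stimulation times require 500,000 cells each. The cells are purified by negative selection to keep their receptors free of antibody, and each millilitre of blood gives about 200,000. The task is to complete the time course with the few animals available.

The harvest depends on how many neutrophils survive selection as well as how many enter it. In mouse blood, many carry adherent platelets and are recovered poorly, probably because the whole aggregate is pulled out. Low-speed washing leaves these platelets attached. Mobilizing drugs supply more neutrophils, but alter the population without correcting the loss. Eliminating platelets in the donor addresses it directly.

First establish that aggregates are present by measuring the CD41-positive share of Ly6G-positive cells. Depletion is unsuitable when they are rare, when native complexes are the subject, or when the donor must also provide platelets.

After ethical approval, treat pilot donors intravenously with about 2 µg/g of a depleting anti-GPIbα antibody, and treat controls with its isotype. Allow several hours to a day. These conditions are customary starting points and may need adjustment. Depleted animals bleed easily and need careful handling, and any expressing human FcγRIIA must be watched for shock or thrombosis. Using a separate marker such as CD41, verify that more than 90% of platelets have gone.

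Next, draw terminal blood into anticoagulant, record the volume, and count the starting neutrophils. Run the selection, count again, and calculate:

Yield = purified neutrophils ÷ blood volume

Recovery = purified neutrophils ÷ starting neutrophils

Higher yield with unchanged recovery means only that more cells were circulating. Measure aggregates again, and compare the groups for purity, viability, CD62L, CD11b and the phosphorylation of interest. Accept the procedure if recovery rises without activation.

Finally, calculate the number of animals, rounding up:

Donors = cells required ÷ (yield × blood volume per mouse)

With 0.8 mL bleeds, this time course currently takes thirteen mice. Depletion might cut that by half or more, but the gain is uncertain, so plan from the yield measured in your own line.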